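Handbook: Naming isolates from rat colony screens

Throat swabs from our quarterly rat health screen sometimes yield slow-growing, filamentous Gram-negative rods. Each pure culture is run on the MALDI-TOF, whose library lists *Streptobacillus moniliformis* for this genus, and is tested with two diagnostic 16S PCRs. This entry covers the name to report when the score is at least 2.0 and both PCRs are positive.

1. Check the library for the closest relatives. An absent sister species can pass as *S. moniliformis* even when distant relatives clearly fail.
2. If they are missing, report "*Streptobacillus* sp." and note the presumptive species. Sisters share primer sites as well as protein peaks, so all three positives establish only the genus.
3. Name the species only if a *groEL*, *recA* and *gyrB* tree places the isolate within its type strain's cluster, because neighbouring branches may be other species.
4. Test a sequence-confirmed sister on our instrument, because evidence for this error is thin and varies between laboratories.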